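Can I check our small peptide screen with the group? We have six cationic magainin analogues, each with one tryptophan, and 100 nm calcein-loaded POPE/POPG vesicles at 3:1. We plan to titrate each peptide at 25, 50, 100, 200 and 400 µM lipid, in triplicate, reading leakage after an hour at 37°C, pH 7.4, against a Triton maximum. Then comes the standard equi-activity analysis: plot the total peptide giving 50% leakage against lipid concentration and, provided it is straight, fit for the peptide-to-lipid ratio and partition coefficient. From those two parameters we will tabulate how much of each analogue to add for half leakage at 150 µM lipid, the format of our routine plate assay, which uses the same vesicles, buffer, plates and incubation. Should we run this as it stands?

Let's start with what the fit assumes. At half leakage, we write total peptide as the free concentration plus the bound peptide-to-lipid ratio times the lipid concentration. The slope gives us that ratio, the intercept gives the free peptide, and their quotient gives a partition coefficient.

Our first worry might be electrostatics. Cationic peptides progressively neutralise POPG as they bind, so the partition coefficient depends on coverage. But we compare samples at equal leakage, which in this model means equal coverage, so the line can still be straight. We get an apparent coefficient at half leakage, exactly where we intend to use it.

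Could the parameters be distorted in other ways? Peptide might stick to the plates, PE-rich vesicles might aggregate or fuse, and leakage might be unfinished at an hour. Those possibilities would matter if we were claiming a true binding constant or a pore mechanism, and we might then use the tryptophan to measure binding independently. Here, though, we only recombine slope and intercept to recover a dose. The routine assay uses the same vesicles, buffer, plates and incubation, so any such effects are already included in the calibration. If they bend the line appreciably, our straightness condition catches that.

What if an analogue binds so tightly that its intercept is close to zero? Its partition coefficient would be poorly determined, but its dose would not. Our target of 150 µM lies between measured points at 100 and 200 µM, near the mean of the five concentrations, where the line is well constrained. Nor does calcein signal varying with lipid undermine the transfer, since we normalise to Triton and bracket the working concentration.

So we are interpolating within the very assay we want to predict, and we can be confident in the resulting doses even if the parameters are only apparent. Yes, let's run it as it stands.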